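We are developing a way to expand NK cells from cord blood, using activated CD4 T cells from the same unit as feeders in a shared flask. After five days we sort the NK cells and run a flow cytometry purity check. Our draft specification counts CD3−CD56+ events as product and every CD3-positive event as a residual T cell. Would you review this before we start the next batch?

Change the definition of product. NK cells touching activated T cells can acquire CD3 and stain dimly for CD4. Your specification could therefore discard good cells during sorting and score others as contaminants.

Label the NK cells with CFSE before adding feeders, and keep labelled NK-only and feeder-only cultures. At harvest, disperse clumps with EDTA and pipetting. Gate live singlets tightly, select dye-positive cells with allowance for division, and confirm CD56 with NKp46 or CD16. Examine CD3 and CD4 last, retaining dim cells and rejecting those as bright as that flask's feeders.

Calculate purity as live cells bearing the label or NK markers divided by all live cells. Reasonable starting targets are at least 95–98% purity and under about 0.5% T cells or conjugates.

The evidence for transfer is limited, so verify this with cord blood. Sort the CD3-dim fraction separately, look for single cells under the microscope, and compare its CD5, CD4 and CD40LG transcripts with those of sorted feeders. Borrowed protein should come with little T cell RNA.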